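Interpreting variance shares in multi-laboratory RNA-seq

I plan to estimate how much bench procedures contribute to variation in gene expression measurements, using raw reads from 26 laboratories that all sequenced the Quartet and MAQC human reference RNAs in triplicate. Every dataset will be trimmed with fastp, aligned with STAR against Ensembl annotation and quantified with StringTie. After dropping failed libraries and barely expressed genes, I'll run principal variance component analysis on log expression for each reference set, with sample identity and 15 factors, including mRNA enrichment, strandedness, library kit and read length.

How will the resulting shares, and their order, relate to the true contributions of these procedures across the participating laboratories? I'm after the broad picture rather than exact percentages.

Your effective sample size for procedures is 26 laboratories, since triplicates share a protocol. Fifteen factors, some with several levels, could use up all 25 between-laboratory degrees of freedom. Kit also largely determines enrichment and strandedness, so these will trade variance and absorb unrecorded laboratory habits. That can easily reorder shares a few points apart. It is much less likely to hide enrichment, because poly(A) selection versus ribosomal depletion shifts many histone and noncoding transcripts roughly tenfold or more, whereas read length typically shifts genes by tens of percent.

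The shares could also depend on Ensembl and StringTie. Changing software mostly affects short, overlapping or weakly expressed genes, and your filter removes many of these. To overturn the picture, it would have to erase differences already present in the libraries, which is unlikely, provided you set strandedness correctly for each dataset.

I would expect the broad picture to reflect these laboratories reasonably well, with enrichment and related library choices, including strandedness, leading the technical factors. Sample identity should dominate for the very different MAQC RNAs, while procedures may rival or exceed it for the closely related Quartet samples. Report tiers, group factors that travel together, and don't interpret the order of the small shares.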